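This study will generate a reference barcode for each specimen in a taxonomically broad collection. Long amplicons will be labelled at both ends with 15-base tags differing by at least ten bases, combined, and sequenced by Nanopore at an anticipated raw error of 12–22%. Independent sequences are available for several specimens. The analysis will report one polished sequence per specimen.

Assignment will require both tags, each within two edits. Four edits will not be permitted, because the additional reads can include other specimens and inflate consensus error by about an order of magnitude, even with widely spaced tags. As this estimate is thinly supported, settings will be checked against the independent sequences. Runs will target at least 100 filtered reads per specimen. Specimens below 30 will be retried at three edits and otherwise resequenced. Repeated subsampling of well-covered reference specimens will establish whether error has levelled off; if not, sequencing will continue.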